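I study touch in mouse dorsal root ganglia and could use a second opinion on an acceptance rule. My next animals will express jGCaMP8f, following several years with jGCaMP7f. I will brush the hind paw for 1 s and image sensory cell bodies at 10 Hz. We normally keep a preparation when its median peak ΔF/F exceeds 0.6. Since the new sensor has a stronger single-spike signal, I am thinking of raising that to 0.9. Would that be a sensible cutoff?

Set the cutoff from healthy jGCaMP8f controls given your 1 s brush at 10 Hz. Larger single-spike signals do not guarantee larger evoked peaks: in anaesthetized mouse visual cortex at 30 Hz, 8f gives smaller grating peaks than 7f. The ranking varies between systems, so treat the ratio in your ganglia as unknown.

Calculate each control preparation's median peak ΔF/F with your existing baseline, background correction and cell inclusion rules. Drop the proposed 0.9, and accept new preparations whose medians reach the range of those controls.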